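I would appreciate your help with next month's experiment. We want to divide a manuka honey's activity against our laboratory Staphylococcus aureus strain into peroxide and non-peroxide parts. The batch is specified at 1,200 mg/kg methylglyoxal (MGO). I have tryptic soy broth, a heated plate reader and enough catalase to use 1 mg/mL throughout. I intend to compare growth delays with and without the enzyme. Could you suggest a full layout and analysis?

The essential addition is reagent MGO, tested with and without catalase. In rich broth, 1 mg/mL catalase usually relieves part of the delay that MGO causes. Your comparison could therefore give peroxide too much credit, although the same rescue has not been established within real honey.

First, dilute the honey to 1, 2, 4, 8, 16 and 32% w/v. Match these with MGO at 12, 24, 48, 96, 192 and 384 mg/L. Replicate both series with and without catalase. Include untreated, sugar-only and catalase-only wells, remembering that none of these can expose the rescue.

Next, inoculate at 1,000 CFU/mL and read at 595 nm every hour for 24 hours. Record time to 10% of maximal absorbance, since delayed cultures usually catch up in density. Leave out of the calculation any doses that prevent growth.

Then find the hours catalase removes from each honey delay. These are your upper estimates for peroxide. If the matching MGO delay is unchanged, subtract nothing. If it shortens beyond replicate scatter, subtract those hours for a lower estimate, stopping at zero. This range is a first attempt at correction and lacks validation. It assumes that delays add and that reagent MGO mimics the MGO in your honey.

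Why does the rescue happen? The cause is unsettled. Catalase protein might bind MGO, an untested idea. Or the enzyme might clear peroxide that arrives in the MGO stock or forms in the culture. Your controls will detect the rescue without distinguishing these explanations, and the range allows for either, so the main plan stays the same.

As an extra, you can find the least catalase that clears added peroxide from your honey broth and repeat the check at that dose. Expect an improvement only if binding contributes. In either case, keep the matched wells, and report any MGO rescue alongside the honey's range.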